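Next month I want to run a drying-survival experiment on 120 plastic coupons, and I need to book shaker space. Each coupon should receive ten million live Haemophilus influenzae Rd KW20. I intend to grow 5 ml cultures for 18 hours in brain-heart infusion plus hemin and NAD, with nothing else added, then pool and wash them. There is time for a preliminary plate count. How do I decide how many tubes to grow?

Most people would grow a tube in unadjusted broth and scale up from its optical density. That includes dead cells in the estimate and passes up a much better harvest. In your medium, Rd KW20 started at pH 9.0 gives roughly four live cells at 18 hours for every one from pH 7.5.

Why should alkali help? My best guess is that it cancels out acid the culture produces, leaving fewer cells to die before morning.

Take autoclaved, cooled broth to pH 9.0 with 1 M NaOH and filter it sterile. Add hemin (10 µg/ml) and the alkali-sensitive NAD (2 µg/ml) right before inoculating 1:25 from log phase. Shake at 250 rpm and 37 °C for your 18 hours. Wash one culture, restore it to 5 ml, and plate dilutions.

Your coupons need 1.2 billion colony-forming units, so the tube count is 1.2 billion divided by five times the measured count per ml. Round up and add a spare. Unless a few practice coupons show that the alkaline start alters drying survival, book space for that many tubes at pH 9.0.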